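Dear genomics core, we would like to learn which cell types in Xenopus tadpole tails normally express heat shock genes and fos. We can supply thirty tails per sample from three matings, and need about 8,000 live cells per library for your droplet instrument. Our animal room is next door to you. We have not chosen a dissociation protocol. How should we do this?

Deterioration in transit is the common worry, but it hardly applies from next door. The harder problem is that you must disturb living cells to measure genes that report disturbance. Even routine handling can supply such a signal: simply replating MC3T3-E1 bone precursors turns on a stress pathway for hours, whether or not trypsin is used.

Dissociation could likewise raise your baseline, making the most reactive tail cells look like natural expressers. Comparing warm and cold protocols would not settle this. Zebrafish larvae digested on ice still induce heat shock genes, together with a cold-specific group, so equal abundance is no proof of native expression. We can only suspect that in tadpoles, and suggest testing it.

Pilot a 30-minute digest containing 10 mM 4-thiouridine, under foil, for each mating. We will alkylate with iodoacetamide so that newly made RNA shows T-to-C conversions. Please also bring an unlabelled digest, to check background and any effect of the label, and tails homogenised after labelling intact tadpoles for the same period. Genes induced by the procedure should be strongly labelled in the digest but not in the intact animals.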